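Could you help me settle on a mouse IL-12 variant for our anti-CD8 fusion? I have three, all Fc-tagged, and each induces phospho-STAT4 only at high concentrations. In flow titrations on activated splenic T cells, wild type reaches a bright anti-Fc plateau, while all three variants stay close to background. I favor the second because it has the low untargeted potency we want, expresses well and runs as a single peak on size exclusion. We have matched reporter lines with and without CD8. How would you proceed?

I would take the second variant, for the reasons you give. Those criteria can mislead when a weak agonist keeps its grip on cells bearing the complete receptor, because a second anchor then contributes almost nothing. Here, your splenic T cell titrations show that every candidate has lost that grip while remaining able to signal. You can therefore choose on potency and protein quality as usual.

1. Fuse the variant to anti-CD8 and to an irrelevant antibody, using the same linker and Fc.
2. Run full curves on both reporter lines, from below the wild-type EC50 to above that of the untargeted variant.
3. Report the gain as EC50(irrelevant fusion) / EC50(anti-CD8 fusion). It should be about one on the CD8-negative line, and free anti-CD8 should erode it on the positive line.
4. Mix equal numbers of dye-labeled CD8-positive and unlabeled CD8-knockout activated T cells. After 30 minutes of treatment, look for extra phospho-STAT4 over the control fusion in the labeled cells alone.

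Keep the other two variants as backups until you have measured the gain.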